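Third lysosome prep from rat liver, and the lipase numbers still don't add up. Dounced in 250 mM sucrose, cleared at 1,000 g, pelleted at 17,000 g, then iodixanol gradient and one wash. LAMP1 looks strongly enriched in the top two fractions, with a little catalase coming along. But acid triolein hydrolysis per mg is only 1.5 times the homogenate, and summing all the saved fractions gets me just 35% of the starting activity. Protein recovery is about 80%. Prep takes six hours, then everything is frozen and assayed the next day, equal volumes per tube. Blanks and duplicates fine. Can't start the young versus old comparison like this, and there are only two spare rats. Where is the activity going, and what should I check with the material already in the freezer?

My best bet is that the assay is undercounting it. Equal volumes mean very different protein loads, and triolein assays readily plateau, while endogenous lipid dilutes the label. Reassay the homogenate and main fractions at three or four dilutions and two times, matching sucrose, iodixanol and Triton X-100 so that medium and membrane latency don't skew the comparison. Recalculate recovery from linear rates and total fraction volumes.

In the same run, mix homogenate with the top fractions, and separately with gradient medium. Less than additive activity indicates inhibition, which dilution or buffer exchange should relieve.

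Next comes leakage. Acid lipase is soluble, whereas LAMP1 stays with broken membranes. Assay hexosaminidase across everything, especially the 17,000 g supernatant and wash, if saved. Both enzymes turning up in supernatants means rupture, and a discarded wash could hold your missing activity. In that case, Dounce less, resuspend gently and skip the wash.

Good hexosaminidase recovery and enrichment with persistently poor lipase points to inactivation. An extra freeze and thaw of one aliquot will test freezing sensitivity. The slight catalase contamination can't explain lost total activity.

If you emulsify with phosphatidylcholine alone, also try 3:1 molar phosphatidylcholine/phosphatidylinositol, since lysosomal acid lipase needs negatively charged phospholipids for full activity. This may not explain the loss, so check whether the top fractions gain more than the homogenate.

Keep both rats until you have these results. Then use one for a shorter prep, saving every supernatant and assaying fresh versus frozen. If recovery stays poor, compare ages in homogenates with and without Lalistat 2.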